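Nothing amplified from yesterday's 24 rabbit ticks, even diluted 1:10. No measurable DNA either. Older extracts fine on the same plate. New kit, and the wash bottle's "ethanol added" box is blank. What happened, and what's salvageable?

Almost certainly the wash concentrate was used without ethanol, so the DNA washed off the columns. The empty extracts and failed dilutions argue against inhibition, and the older extracts clear the PCR. Confirm by checking the bottle's volume against its label and asking whoever opened it.

For salvage, try these in order:

1. Leftover lysate, homogenate or tick halves are your best source. Re-extract with correctly prepared buffer.
2. Wash flow-through, if kept separately for each tick, may hold the DNA. Rebind it to a fresh column with binding buffer and ethanol, or precipitate it with salt, alcohol and glycogen.
3. Retained carcasses often yield some DNA after crushing and another overnight proteinase K digestion.
4. Used columns are a long shot, but you can try eluting with warm buffer and testing for a tick gene.

If the ticks were used whole and the waste is gone, record them as failed extractions, not negatives, and recollect if possible.

Use a fresh wash bottle, since the label's ethanol volume is wrong for a partly used one, and check the other wash buffer too. Extract one spare tick before risking anything precious. If that also fails, check the ethanol in the binding step and compare with another kit. Next time, freeze half of each lysate until the PCR works.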